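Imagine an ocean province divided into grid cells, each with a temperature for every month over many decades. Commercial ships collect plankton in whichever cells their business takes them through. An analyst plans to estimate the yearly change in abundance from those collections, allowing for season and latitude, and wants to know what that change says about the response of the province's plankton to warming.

Begin with a least-squares fit to the province's full monthly 1° grid:

temperature = month effect + a × (latitude − mean latitude) + b × (year − start year) + Normal error

Call its year slope b(grid) and its residuals r. These residuals hold everything omitted, including east–west contrasts and warm or cool decades.

Ships select a subset of cell-months. Within that subset, let t be the residual of year after regression on month and latitude. Refitting the same model to the subset gives:

b(samples) = b(grid) + Σ(t × r) / Σ(t²)

The sums run over sampled cell-months. Nothing forces the last term to vanish, and it is negative whenever later samples tend to have colder residuals. In open North Atlantic plankton sampling, it can cancel or outweigh the entire warming of about 0.01–0.02°C per year. Route drift and uneven coverage of decades are possible explanations.

Abundance appears nowhere in this identity, so it offers no biological correction. Fit both datasets and compare the slopes with their 95% intervals. Use regional warming where they agree, and report plankton trends for the samples alone where they differ.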